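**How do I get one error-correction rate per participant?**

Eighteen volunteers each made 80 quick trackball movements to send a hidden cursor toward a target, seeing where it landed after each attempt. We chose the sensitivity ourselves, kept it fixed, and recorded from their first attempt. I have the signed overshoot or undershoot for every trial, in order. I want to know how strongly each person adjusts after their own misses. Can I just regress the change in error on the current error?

**Best answer:** Using all 80 trials would probably understate the rate, because large, same-signed errors from learning your trackball's sensitivity dominate the slope. Find each person's steady state first. Fit a bisquare robust mean to their last ten errors and record its 95% confidence interval width. Add earlier trials one at a time, refitting back to trial 1, and keep the window with the narrowest interval. Check that its errors are flat and near zero. Within it, robustly fit e[t+1] − e[t] = b0 + b1·e[t] and report −b1 as an index of correction.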